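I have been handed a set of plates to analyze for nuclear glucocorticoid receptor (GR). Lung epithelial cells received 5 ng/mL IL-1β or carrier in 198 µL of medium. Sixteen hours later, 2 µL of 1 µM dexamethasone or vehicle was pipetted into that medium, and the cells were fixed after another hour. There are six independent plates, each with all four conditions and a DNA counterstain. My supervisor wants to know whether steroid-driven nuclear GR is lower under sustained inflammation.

The steroid went straight into the overnight medium, giving 10 nM dexamethasone and diluting the IL-1β by just 1%. These cells had cytokine both before and during the challenge.

I would worry if the wells had been rinsed or refilled with steroid-only medium. Inhibition seems to require prior exposure together with ongoing signaling, so an hour without cytokine can hide it. Nothing was removed here, and the schedule matches my supervisor's question. The ordinary comparison is right, and I can use the plates as they are.

1. I will segment nuclei on the DNA stain, outline the cytoplasm and subtract background, using the same settings for every condition.
2. I will average cells within wells, then wells within each condition on each plate. That leaves six independent replicates.
3. I will check that dexamethasone alone raises nuclear GR above vehicle, and look at the cytokine-only wells for a baseline shift.
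4. For each plate, I will calculate 100 × nuclear intensity with cytokine and steroid / nuclear intensity with steroid alone.
5. I will compare those two conditions with a paired test on log intensities, and report the percentage with its confidence interval.
6. I will show nuclear, cytoplasmic and whole-cell signals separately. Dimmer nuclei without brighter cytoplasm could reflect receptor loss as well as altered transport.

Something around 70% of the steroid-only signal would be unsurprising. That guide comes from a single cell line, so our own interval will decide what I report. If there is a decrease, fractionation and reversal with IL-1 receptor antagonist would be sensible confirmation.

Nobody is asking whether the effect outlasts the cytokine, so I need no extra arms. I will describe the exposure as sixteen hours of IL-1β continuing through a one-hour challenge, and start on the segmentation.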